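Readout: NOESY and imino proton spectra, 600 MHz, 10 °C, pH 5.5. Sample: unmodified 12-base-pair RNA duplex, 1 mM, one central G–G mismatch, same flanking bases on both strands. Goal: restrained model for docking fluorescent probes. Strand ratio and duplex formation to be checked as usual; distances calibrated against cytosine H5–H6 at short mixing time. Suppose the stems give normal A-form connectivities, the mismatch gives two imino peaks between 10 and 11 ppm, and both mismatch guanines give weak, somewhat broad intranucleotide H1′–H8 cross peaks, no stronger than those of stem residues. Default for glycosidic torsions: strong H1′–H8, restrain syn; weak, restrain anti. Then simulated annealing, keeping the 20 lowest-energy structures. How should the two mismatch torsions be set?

The default rule rests on distance. H1′ and H8 lie about 2.5 Å apart in syn and 3.7 Å apart in anti, giving roughly a tenfold difference in NOE. Short mixing times limit spin diffusion, and the duplex checks address the wrong species being present. However, a weak peak indicates a long distance only if the residue holds one conformation and its signal is fully observed.

That condition is doubtful here. A G–G pair commonly fits an A-form helix with one guanine syn and the other anti. With the same flanking bases on both strands, neither guanine has an obvious preference, so syn–anti and anti–syn arrangements could be similarly populated and interconvert.

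Very fast exchange would not explain the result, since a guanine that is syn half the time should still give about five times the stem intensity. Exchange on the chemical-shift timescale could, because it broadens the resonances and drains cross-peak intensity, potentially hiding the syn contribution. The broadness at both guanines points that way, and calibration against cytosine H5–H6 cannot correct a loss local to the mismatch.

The two imino peaks suggest some protection from solvent, but do not distinguish anti–anti from exchanging syn–anti pairs. Anti–anti thus remains possible without being demonstrated. Annealing would not expose a mistake, as the 20 retained structures would simply obey the restraints and could present the wrong hydrogen-bonding edges to the probes.

Neither torsion should be assigned anti from these peaks. I recommend calculating two separate families, syn–anti and anti–syn, and docking against both as working models. Omit distance restraints derived from the broadened mismatch peaks, and before treating the models as established, record a short temperature series to see whether those resonances sharpen or split and reveal the expected syn NOE.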